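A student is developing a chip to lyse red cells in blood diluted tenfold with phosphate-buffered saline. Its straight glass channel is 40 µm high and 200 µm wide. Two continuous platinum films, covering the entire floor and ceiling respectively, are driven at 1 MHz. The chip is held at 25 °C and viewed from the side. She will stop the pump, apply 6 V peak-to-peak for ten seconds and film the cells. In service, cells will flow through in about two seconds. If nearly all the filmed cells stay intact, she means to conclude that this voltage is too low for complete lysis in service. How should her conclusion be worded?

We need to know whether stationary cells could survive for a reason that would disappear in flow. With patterned electrodes, dielectrophoresis could push them into weak-field refuges that flowing cells would be swept out of. Here the films cover the whole floor and ceiling, so the field is essentially uniform. A cell that settles or drifts sideways remains between the same plates, and the side view lets her see the full gap.

Could the field be weaker during the test? Three volts peak across 40 µm gives about 75 kV/m, inducing a few tenths of a volt across a red cell membrane, so survival is physically reasonable. At 1 MHz, electrode polarisation should take only a small share of the voltage, and electrolysis should be slight. Any loss in the leads or films would be the same with the pump running.

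Flow might add some stress of its own, but a two-second passage through a chip of ordinary length produces shear far below that needed to rupture red cells. It could change their orientation, yet that is hardly likely to turn almost no lysis into lysis of every cell. Joule heating does not rescue the service case either, because the chip is temperature controlled and stationary liquid would warm at least as much. The filmed cells also receive five times the exposure.

Permeabilised cells can swell and burst later, so the film speaks to lysis within the channel. That is the job described, and cells still intact after ten seconds have already outlasted the transit time several times over.

Her conclusion is sound, and I am confident she can write, "At 6 V peak-to-peak and 1 MHz, nearly all cells remained intact through ten seconds of stopped-flow exposure at 25 °C. This voltage is therefore too low for complete lysis during the two-second passage through this chip."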